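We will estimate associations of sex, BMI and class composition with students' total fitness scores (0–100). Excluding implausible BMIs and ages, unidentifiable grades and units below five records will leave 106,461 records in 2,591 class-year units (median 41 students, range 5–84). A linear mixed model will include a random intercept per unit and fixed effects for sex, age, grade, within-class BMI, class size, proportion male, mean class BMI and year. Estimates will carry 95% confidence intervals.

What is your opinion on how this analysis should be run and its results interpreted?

Let's start with whether a few extreme classes could steer the fit. Our largest unit holds 84 of 106,461 records, under 0.1%, and scores are bounded. Even ten typical classes sitting 30 points low would move the overall mean by only about 0.1 point. The random intercepts absorb such shifts, and the sex and individual BMI effects come mainly from comparisons within thousands of classes. Class-level slopes are more exposed, but with 2,591 units, appreciable distortion is unlikely. Refitting without the most influential units will confirm that.

Next we ask what the BMI slope means. Fitness may fall at both ends of the BMI range, so we should check a spline against the straight line. We should also read the scoring rules. If the total includes BMI points, part of that association is built in, and if it uses sex-specific norms, the sex coefficient compares performance against those norms.

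Finally, class-year units may contain the same students in successive years. That would mainly make our intervals somewhat too narrow, which matters for borderline class-level effects but is unlikely to overturn clear individual ones. If identifiers allow, we can add a student intercept or cluster by class across years.

So the model is sound and we can run it essentially as planned, with year and grade as categories. With BMI centred within class, its coefficient compares classmates, the mean BMI coefficient compares classes, and the second minus the first gives the contextual association. With sex uncentred, proportion male already describes composition beyond a student's own sex. We should report score points per useful increment, such as ten percentage points more males, alongside the variance components. At this sample size, tiny effects will exclude zero, so we judge them by magnitude and read them as adjusted associations, without claiming causation.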